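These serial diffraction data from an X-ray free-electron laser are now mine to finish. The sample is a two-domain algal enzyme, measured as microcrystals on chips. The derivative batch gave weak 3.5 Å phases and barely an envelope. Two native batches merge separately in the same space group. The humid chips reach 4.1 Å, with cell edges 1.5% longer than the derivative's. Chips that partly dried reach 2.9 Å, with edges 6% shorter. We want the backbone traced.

Serial collection does not change my problem: drying may have rearranged the domains, and one averaging operator cannot superimpose two different shapes. I will average with the humid batch first, despite its lower resolution. That means indexing consistently, masking tentative helices and refining a near-identity operator. Afterwards I will cut out each domain's improved density and place it independently in the dried batch by molecular replacement, then calculate phases from both. This ordering is only lightly tested, so I will check that connectivity actually improves before moving on.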